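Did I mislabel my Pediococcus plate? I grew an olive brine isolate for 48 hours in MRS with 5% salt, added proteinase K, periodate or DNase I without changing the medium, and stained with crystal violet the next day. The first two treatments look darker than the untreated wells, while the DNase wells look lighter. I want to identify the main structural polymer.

Your labels may be fine. Protease and periodate can increase staining, perhaps because loosened but attached cells take up more dye, although that mechanism is unproven. DNA is your leading candidate, since neither two days of growth nor salty spent medium rules out DNase working.

Repeat with fully matched buffers, including any SDS, which binds crystal violet. Calculate (treated − its cell-free blank)/(buffer control − its blank). A DNase ratio below one supports a role for DNA. Check ratios above one against attached cell counts before claiming growth or excluding protein or sugar.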